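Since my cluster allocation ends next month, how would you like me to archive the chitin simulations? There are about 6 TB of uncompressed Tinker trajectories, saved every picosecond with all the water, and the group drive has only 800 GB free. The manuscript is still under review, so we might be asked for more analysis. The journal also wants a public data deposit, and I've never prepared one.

Please convert the trajectories to compressed XTC for the group drive, and prepare a smaller subset for public deposit. Tinker text archives typically shrink fifteenfold or more at the usual 0.01 Å precision, so expect roughly 300 to 450 GB with every frame and all the water. That keeps hydration analysis possible if the reviewers ask for it.

Try one run first, using MDAnalysis or MDTraj. Check that atom order, frame count and box dimensions survive, set the frame times explicitly, and reproduce one result from the manuscript. Keep a matching Tinker XYZ and PDB file, because XTC contains no topology. If the projected total exceeds about 600 GB, as it will if the originals are already binary, keep the chitin every picosecond and the full system every 10 ps, plus a few nanoseconds per system with water at full frequency.

Also save the key and parameter files, starting structures, final restart files, logs, job and analysis scripts, and exact Tinker version. These take little space and let us extend or repeat the runs. Start converting this week while you still have compute time, transfer with rsync, and verify checksums. Keep a second copy elsewhere, and ask when the cluster actually purges files. Ideally, the originals should stay on institutional tape or an 8 TB external drive until the paper is accepted.

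For the deposit, use Zenodo unless the journal specifies another repository. It is free, provides a DOI, and normally allows 50 GB per record. Include the inputs, parameters, scripts, data behind each figure, and chitin-only trajectories thinned to 10 to 100 ps. Add a README explaining the files, units and how to reproduce the figures, and choose a CC BY 4.0 license if the coauthors agree. You can reserve the DOI now for the data availability statement. Send me the draft before publishing, since later file changes generally require a new version.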